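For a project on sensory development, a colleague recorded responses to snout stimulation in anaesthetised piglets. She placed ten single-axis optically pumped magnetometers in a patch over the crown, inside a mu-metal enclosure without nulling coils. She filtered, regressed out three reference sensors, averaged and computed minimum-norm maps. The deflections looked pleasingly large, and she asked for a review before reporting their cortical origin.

Large deflections do not establish a reliable map. A passive enclosure can leave substantial, nearly uniform interference even after regression, and minimum-norm estimation may assign it to cortex.

She should add a trial branch with first-order homogeneous field correction. After excluding bad sensors, she should build N from the n unit orientations, one per row, and compute M = I − N pinv(N). The regressed data Y become MY, the lead field L becomes ML, and whitening uses rank n − 3.

This could cost half of those deflections and still be worthwhile. The test is whether |peak mean − baseline mean| / baseline standard deviation beats her original analysis on the same trials, at the sensors and in source space. If it does across animals, and the peak fits the snout's somatosensory representation, she should report the corrected maps.

Gains in piglets cannot be assumed. In particular, a flat patch seeing one field lobe may lose too much. For the expected source's lead field l, she can check whether ‖Ml‖/‖l‖ exceeds the surviving fraction of baseline noise.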